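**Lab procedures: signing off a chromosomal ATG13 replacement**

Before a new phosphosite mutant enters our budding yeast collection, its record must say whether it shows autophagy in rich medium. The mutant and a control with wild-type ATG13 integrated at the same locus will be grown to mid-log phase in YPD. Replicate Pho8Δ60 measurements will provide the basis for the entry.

YPD keeps cells dividing rapidly, which may conceal an active allele. Hydroxyurea (HU) greatly strengthens the faint plasmid-borne Atg13-44A signal without lifting wild type. Whether it helps with integrated alleles is unsettled.

1. Before entering "inactive", expose both strains at OD600 0.3 to 200 mM HU for four hours, to look for a hidden response.
2. Run untreated and nitrogen-starved portions and follow OD, to verify slowing and reporter function.
3. Label HU values separately from untreated flux. Reduced dilution probably contributes, but stress-induced autophagy might too.
4. Follow up a mutant-only rise. If neither rises and controls work, enter "no detectable induction under these conditions".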